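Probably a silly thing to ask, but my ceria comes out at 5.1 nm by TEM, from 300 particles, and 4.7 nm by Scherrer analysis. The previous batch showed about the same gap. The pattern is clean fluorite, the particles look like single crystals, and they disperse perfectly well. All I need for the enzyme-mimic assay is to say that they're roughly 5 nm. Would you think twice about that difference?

No, that's good agreement, and you can call them roughly 5 nm. The gap is 0.4 nm, or about 8%, which is within the normal uncertainty of the two methods and less than one ceria unit cell.

A slightly smaller Scherrer size is common. It measures the coherently diffracting domain, so strain or surface disorder pulls it down, and the choice of shape constant alone can move it by around 10%. TEM has its own small biases from calibration and where you draw the particle edge. Seeing the same gap twice fits a consistent difference between methods.

You could write, "The particles were approximately 5 nm in diameter (TEM mean 5.1 nm, n = 300; Scherrer crystallite size 4.7 nm)," adding the standard deviation from TEM. Use the TEM size if you normalize activity to surface area, and go ahead with the assay.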